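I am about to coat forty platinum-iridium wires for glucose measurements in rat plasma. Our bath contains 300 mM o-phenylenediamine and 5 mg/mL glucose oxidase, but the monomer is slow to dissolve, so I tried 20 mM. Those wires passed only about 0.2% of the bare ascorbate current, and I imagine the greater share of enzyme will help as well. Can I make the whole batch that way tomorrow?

Stay at 300 mM until you have compared glucose responses. Dilute monomer can seal a wire while trapping very little active enzyme, whatever the enzyme's share of the bath, and you could lose most of your signal. Calibrate several wires from each recipe with glucose, then choose the lower ratio of ascorbate current to glucose current at plasma concentrations. Labs report conflicting trends, so your own comparison should decide. To save material, try 1 mg/mL enzyme at 300 mM monomer, which should leave sensitivity about the same.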